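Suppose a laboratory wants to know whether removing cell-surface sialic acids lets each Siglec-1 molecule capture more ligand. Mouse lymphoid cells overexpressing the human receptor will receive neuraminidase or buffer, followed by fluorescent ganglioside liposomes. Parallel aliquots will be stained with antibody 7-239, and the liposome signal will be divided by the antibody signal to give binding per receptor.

The denominator must hold steady when receptor number does. On these cells, sialic acids hinder 7-239, so neuraminidase raises its staining along with liposome binding. Dividing one by the other conceals at least part of the gain, and the brighter antibody signal does not establish that receptor has been added.

Clone 7D2 increases only slightly after digestion. Stain a separate aliquot of each sample with it, subtract background, and regard the result as an approximate measure of abundance. Report liposome binding both on its own and divided by the 7D2 signal.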